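Dear student,

A rule modelled on the clearest examples throws away true cases that look different, and the survivors then seem to vindicate it.

Biophysicists time rotary motors by watching attached beads. If they keep only beads that draw neat circles, they lose many real rotors whose tracks are blobs. The circles can be disproportionately slow, so top speed is underestimated although the kinetics look fine.

Fly geneticists seek mutants by checking PCR product sizes after a transposon jumps out. A line can give a normal band yet lack detectable protein, possibly through a small, distant lesion. Nobody knows how often this happens, but sizing would discard it. Both screens demand a sign that some positives lack.

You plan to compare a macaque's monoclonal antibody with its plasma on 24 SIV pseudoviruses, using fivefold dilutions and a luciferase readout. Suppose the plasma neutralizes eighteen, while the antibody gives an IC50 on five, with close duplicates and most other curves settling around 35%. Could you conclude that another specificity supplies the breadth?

Here too, everything short of one hallmark is counted as nothing. The IC50 is your neat circle or shortened band, and the 35% curves are your unexamined rejects. You would understate breadth and perhaps hunt for a specificity that doesn't exist.

In HIV-1, an antibody can share the plasma's specificity while plateauing below half on most plasma-sensitive strains. For SIV, treat that as a suspicion to test. Refit with free plateaus and calculate the concentration giving 20% absolute inhibition across the panel. Run irrelevant and weak antibodies too, raising the threshold if their noise crosses it. Then compare IC20 with plasma ID50, tying resistant viruses as least potent. A shared specificity should give overlapping calls and a strongly negative Spearman correlation.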